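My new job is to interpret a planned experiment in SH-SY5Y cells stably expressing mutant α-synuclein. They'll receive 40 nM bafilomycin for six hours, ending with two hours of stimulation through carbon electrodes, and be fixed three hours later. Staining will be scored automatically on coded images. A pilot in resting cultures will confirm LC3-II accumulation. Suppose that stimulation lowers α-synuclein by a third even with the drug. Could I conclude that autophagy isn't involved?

Biased scoring is the first thing people would ask about, but coded images and automatic measurement take care of that.

The weaker link is that I'd be excluding a pathway using a block demonstrated in different circumstances. An effect that survives an inhibitor is informative only if the inhibition survives too, and the treatment producing the effect might compromise it.

In SH-SY5Y cells without the mutant protein, stimulation can leave LC3-II close to vehicle levels despite bafilomycin, and my line may or may not do the same. The support for this is modest and the mechanism unknown, so it doesn't prove that autophagy resumes. It does mean that my supposed result would fit either an independent route or a failed block, and I might discard the right pathway. Looking for markers at the planned fixation time wouldn't settle it, because three hours of recovery could let them return.

So I couldn't draw that conclusion. I need to verify the block in stimulated cells, harvested as stimulation ends. I'll use the same expressing line for vehicle and bafilomycin, each with and without stimulation, and measure α-synuclein then as well. Normalized LC3-II will be my main marker, with p62 only as support because it moves less. If the drug's LC3-II increment is well below its sham value, autophagy remains a candidate. If the increment holds and α-synuclein still falls, I'll have evidence against it.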